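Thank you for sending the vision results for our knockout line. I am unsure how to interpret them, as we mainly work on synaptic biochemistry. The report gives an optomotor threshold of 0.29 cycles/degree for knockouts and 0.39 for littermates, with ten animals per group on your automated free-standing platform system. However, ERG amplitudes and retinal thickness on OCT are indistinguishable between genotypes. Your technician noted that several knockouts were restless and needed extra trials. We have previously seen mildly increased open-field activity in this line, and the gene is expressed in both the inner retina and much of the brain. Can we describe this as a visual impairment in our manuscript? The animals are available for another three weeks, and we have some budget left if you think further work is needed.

I would call it a "reduced optomotor spatial frequency threshold" for now. The difference is substantial, but restless mice can miss gratings they see perfectly well, and your open-field results make that a serious possibility. A real deficit also remains plausible, since standard ERG mainly reflects photoreceptors and bipolar cells, and normal thickness does not establish normal synaptic function.

In the first week, I would reanalyze the videos blind to genotype, using only periods when animals are still, then retest after two or three days of habituation. Include an easy, high-contrast grating near 0.1 cycles/degree. If the gap closes, restlessness was probably responsible. Normal tracking of coarse gratings with failure on fine ones supports reduced acuity, whereas poor tracking throughout leaves attention or motor problems open.

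Before retesting, we should also check whether our display adds to the restlessness. Recentering the stripes quickly on the head can startle a mouse like an approaching object, and its reaction shifts them again. If the recordings show that cycle, we would slow recentering until live mice stop reacting, then use that setting for both genotypes.

I would spend the budget on pattern visual evoked potentials across spatial frequencies in week two, ideally with pattern ERG, as neither requires cooperation. An abnormal pattern ERG points toward ganglion cells or their inputs, while abnormal evoked potentials alone suggest a problem beyond the retina. Either would support "impaired visual function." If both are normal and the gap persists, report an optomotor deficit, since this reflex has its own retinal and brainstem circuitry.

Keep week three for repeats, then collect retinas for ganglion cell counts and synaptic staining.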